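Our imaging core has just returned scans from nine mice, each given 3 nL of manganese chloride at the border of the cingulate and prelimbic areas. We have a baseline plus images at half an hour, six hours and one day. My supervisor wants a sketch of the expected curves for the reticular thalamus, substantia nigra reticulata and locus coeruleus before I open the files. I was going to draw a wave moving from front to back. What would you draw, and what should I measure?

Draw the reticular thalamus and locus coeruleus up at six hours and lower at one day, with the nigra still climbing.

Your wave would largely have passed before the six-hour image. Dividing an 8 mm path by a transport speed near 5 mm/h gives just 1.6 h. Afterward, direct targets tend to lose signal as the tiny cortical depot runs out, however far away or sparsely innervated they are. The nigra, like the globus pallidus, may go on receiving manganese from the well-filled striatum.

Start by finding each dark injection core in the half-hour image, because a millimeter's shift can change the targets. Make sure the site has faded by the next day. Register and normalize the scans, and express each region's mean intensity as a percentage change from its half-hour value. Test six hours against one day using a mixed model with animal as the random effect. Look for ventricular spillover around the locus coeruleus.

Label the curves as tentative. They have limited support, and your sampling cannot reveal exact peak times or the number of synapses crossed.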